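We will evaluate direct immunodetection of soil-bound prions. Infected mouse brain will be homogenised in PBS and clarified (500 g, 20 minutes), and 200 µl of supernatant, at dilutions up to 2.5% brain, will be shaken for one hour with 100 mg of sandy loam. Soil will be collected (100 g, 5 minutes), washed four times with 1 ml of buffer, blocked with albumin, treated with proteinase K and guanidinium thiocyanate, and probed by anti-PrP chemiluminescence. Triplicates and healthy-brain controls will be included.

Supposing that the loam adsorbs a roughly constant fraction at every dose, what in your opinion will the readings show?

Let's first ask whether prion aggregates could reach the pellet without binding to soil. We clarify at 500 g for 20 minutes and collect at 100 g for five, so the first spin delivers twenty times the sedimentation. Anything that would readily pellet with the soil has already been removed. Aggregates would have to grow enormously within an hour to change that, which is unlikely.

Could free protein remain in trapped liquid? If we retain roughly 50 µl each time, every 1 ml wash dilutes it about twentyfold, giving roughly a hundred-thousandfold over four washes. That is negligible.

We might also get background from normal PrP or antibody sticking to loam. Proteinase K removes normal PrP, albumin limits sticking, and the healthy-brain controls show what remains. This should mainly set our detection limit, while guanidinium exposes the epitopes of the resistant protein.

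So, with a constant fraction adsorbed, we expect chemiluminescence to rise with infected-brain dose, roughly in proportion after background subtraction and within the assay's working range. Healthy-brain samples should stay near background, as will sufficiently dilute infected ones. We can reasonably read the excess signal as soil-bound, protease-resistant PrP.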